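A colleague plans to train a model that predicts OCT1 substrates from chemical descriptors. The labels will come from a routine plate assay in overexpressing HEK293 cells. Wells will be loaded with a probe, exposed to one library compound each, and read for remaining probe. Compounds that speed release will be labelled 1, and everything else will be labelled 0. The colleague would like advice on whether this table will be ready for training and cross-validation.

The zeros need more work before any training. They assume that every substrate speeds release, but a substrate can slow it. In these cells, 10 µM sumatriptan roughly doubles the retention of dobutamine loaded at 1 µM, although sumatriptan is itself transported and that dose is well below its uptake Km. It probably inhibits export through OCT1. Other pairs need checking, but any that behave this way would enter the table as non-substrates. Cross-validation against the same labels would not expose the mistake.

I recommend building the table as follows.

1. Preload with 1 µM probe for 60 minutes, wash twice with 37 °C buffer, and add buffer with or without 10 µM compound.
2. Measure remaining probe at 2, 5 and 10 minutes. Include time-zero and sub-minute samples to confirm equal loading and catch early loss.
3. Store the treated-to-buffer ratios themselves. A ratio above one means retention, which a binary label would hide.
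4. Load expressing and empty-vector cells to similar levels, and measure probe in cells and buffer at 0 and 2 minutes, with and without compound. Slowing confined to expressing cells means that the effect needs OCT1, if only to let the compound in. Slowing in both lines points to another route.
5. Keep the label 1 for compounds that speed transporter-dependent release.
6. Mark the rest as unresolved. The first thing to try for these is direct uptake, so incubate both lines with the compound, wash, and measure the compound itself. Clear excess uptake in expressing cells earns a 1.

Step 6 matters most, because it supplies the evidence for the negative class. An uptake inhibition screen cannot replace it, since sumatriptan leaves dobutamine uptake intact and raises it at higher doses.

Assign a 0 only after direct uptake is also negative, and keep unresolved compounds out of both the training and test sets.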